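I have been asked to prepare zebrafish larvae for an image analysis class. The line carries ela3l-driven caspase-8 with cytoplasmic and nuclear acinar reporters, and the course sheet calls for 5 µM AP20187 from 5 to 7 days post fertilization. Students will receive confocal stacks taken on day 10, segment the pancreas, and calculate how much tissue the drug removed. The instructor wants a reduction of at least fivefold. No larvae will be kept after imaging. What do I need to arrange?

I should think about the dates first. I know that treating this line on days 5–7 leaves something like a twentieth of the acinar tissue, whereas days 7–9 leave virtually none. If the class were asking whether new acinar cells come from progenitors, I would move to the later window, because the survivors would offer a competing explanation for any regrowth.

But the instructor needs a fivefold drop, and the exercise ends with the day 10 images. A twentieth remaining is roughly a twentyfold drop, which is ample. Nobody will follow recovery, so the remnant cannot confuse anything. The dates on the sheet suit the job.

I will set up the cross so that day 10 falls on my microscope booking, then sort the larvae for the reporters. On day 5 I will split one clutch, putting half in 5 µM AP20187 and half in the matching amount of vehicle. On day 7 I will wash both groups into fresh medium, and I will feed and house them alike throughout.

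Imaging on day 10 puts me three days past washout. That is within the two to four days needed for a fair reading, since dead tissue goes on clearing once the drug is removed. I will image both groups in one session with the same settings, so that the controls match in age and brightness.

For the worksheet, I will have students divide each treated volume by the mean control volume and subtract the result from one to get the fraction removed. I will tell them to expect a little remaining signal. Some will be living cells and some may be debris or clumped protein, so I will include the nuclear channel to help them count.

I am keeping the treatment on days 5–7 and booking the confocal for day 10.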